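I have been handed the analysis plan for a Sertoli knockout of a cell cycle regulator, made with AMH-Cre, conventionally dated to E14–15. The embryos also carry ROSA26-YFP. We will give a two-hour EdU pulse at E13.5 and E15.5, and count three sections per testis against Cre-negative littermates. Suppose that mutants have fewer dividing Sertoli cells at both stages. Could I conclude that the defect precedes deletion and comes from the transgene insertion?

That argument rules out a cause because the effect seems to come first, and yet the timing of the cause is taken on trust. A reported time is merely the point by which somebody could detect the event. With sparse sampling or a slow readout, the true start is earlier, and a real consequence can appear to precede it.

Here the cause is excision and the consequence is reduced division. If the regulator has gone by E13.5, I would be dismissing a true knockout phenotype as an artefact. Cre-negative littermates can't separate the explanations, since they lack both the insertion and the deletion.

I could not draw that conclusion, then. AMH-Cre can activate the reporter in essentially all Sertoli cells by E12.5, and the target protein can disappear about a day later. That isn't everyone's experience, and our protein may have a different lifetime, so I need our own time course.

I will stain E11.5, E12.5 and E13.5 for YFP and the regulator, using PCR to sex the earliest embryos. If even those are labeled, I can say only "by E11.5". I will confirm excision by PCR on sorted YFP-positive cells, and add Cre-positive reporter embryos with wild-type target alleles to the EdU experiment. If deletion is responsible, those controls should divide normally, and the mutant defect should accompany or follow protein loss.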